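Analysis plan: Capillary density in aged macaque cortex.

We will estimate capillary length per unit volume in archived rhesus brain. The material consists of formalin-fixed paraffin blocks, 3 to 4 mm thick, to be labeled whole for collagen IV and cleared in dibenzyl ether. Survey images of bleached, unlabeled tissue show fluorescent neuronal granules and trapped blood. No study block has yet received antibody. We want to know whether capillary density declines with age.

Pigment could be traced as vessel, so all blocks will receive copper sulfate before immunolabeling. We will not quench after staining, as is customary for sections, because in cleared blocks this also weakens true labeling and could erase fine capillaries.

Bleached blocks will be washed twice in PBS, for one hour each. They will then rock in darkness for three hours at room temperature in 10 mM copper sulfate in 50 mM ammonium acetate, pH 5. PBS washes of one hour, one hour, and overnight will precede staining. Suppression persists through weeks of labeling and clearing, so treatment will not be repeated.

The ordering rests on qualitative evidence from human tissue, and findings elsewhere are mixed. We will therefore validate it on paired spare pieces, with and without copper, each with a no-primary control. Holding acquisition settings constant, we will report background and background-subtracted vessel intensity separately for surface and center. Length density will be calculated and regressed on age only if pigment dims and labeling is preserved at both depths.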